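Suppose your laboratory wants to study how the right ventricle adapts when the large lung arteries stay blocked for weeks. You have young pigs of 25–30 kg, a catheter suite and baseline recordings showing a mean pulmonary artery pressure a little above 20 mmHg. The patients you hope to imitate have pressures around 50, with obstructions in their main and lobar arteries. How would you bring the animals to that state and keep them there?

Most people suggest clot, but the pig dissolves it. Beads lodge peripherally, and even with short silk pieces added they usually leave pressure below 40 mmHg. What you need is length. Long silk forms lasting, fibrin-coated plugs in large arteries, probably by tangling, without help from clot, beads or drugs.

Cut sterile size 0 silk to 15 cm. Ventilate the anesthetized pig on room air at normocapnia and place a long 6 Fr sheath, with a pressure catheter through a Y-connector. Flush each strand in forcefully with 10 mL of saline, using 15–30 per session. Treat one side weekly: left, right, left. On the right, stay beyond the cranial lobe branch.

Stop once mean pulmonary pressure passes 40, 45 and 50 mmHg in the successive sessions. Stop earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete occlusion. Even so, acute right ventricular failure can kill animals.

Four weeks later, expect about 50 mmHg. The evidence is limited, so verify your own plugs by angiography and necropsy.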